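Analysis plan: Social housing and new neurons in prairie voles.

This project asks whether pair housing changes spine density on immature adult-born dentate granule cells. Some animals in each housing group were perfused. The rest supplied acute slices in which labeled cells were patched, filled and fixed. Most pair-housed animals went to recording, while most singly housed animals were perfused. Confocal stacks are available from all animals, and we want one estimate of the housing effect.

Densities will not be pooled across preparations. In mice, young granule cells can show little more than half their perfused density after slicing and filling, despite bright labeling. A similar drop here would make pair housing appear to remove spines. Spine gains in sliced CA1 concern different, unpatched neurons and will not guide our expectations.

Using animal means matched for cell age and dendritic layer, we will calculate the paired-to-single ratio separately for each preparation. A proportional loss cancels in these ratios. If they agree, we will combine their logarithms, weighted by inverse variance. Otherwise, we will report both. Power calculations will use the smaller absolute difference expected in fills.

The provisional mouse formula, filled density = perfused density × 0.56, has thin support and is not established in voles. We will estimate our own factor within each housing group by dividing mean filled density by mean perfused density.

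Unpatched labeled cells in the slices will help separate slicing or fixation effects from patching or filling effects. Detection will be checked with one marker at comparable brightness.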